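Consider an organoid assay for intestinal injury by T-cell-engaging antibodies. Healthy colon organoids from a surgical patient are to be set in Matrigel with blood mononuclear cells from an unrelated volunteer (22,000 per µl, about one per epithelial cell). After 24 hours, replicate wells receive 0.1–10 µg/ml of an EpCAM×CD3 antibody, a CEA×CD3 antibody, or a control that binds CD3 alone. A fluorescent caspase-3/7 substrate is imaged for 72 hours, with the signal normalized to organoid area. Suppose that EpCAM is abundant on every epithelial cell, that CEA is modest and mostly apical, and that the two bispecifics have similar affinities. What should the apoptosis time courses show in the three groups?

The donor mismatch is the first thing to weigh, since the volunteer's T cells can recognize the patient's HLA without any antibody. Only a small minority will do so, and they generally need several days of priming and expansion to kill extensively. A bispecific can recruit a much larger fraction within hours. Over your four days of coculture, alloreactivity may raise the late baseline in all groups, but it is unlikely to hide the treatment effect. Likewise, the CD3-only control could activate T cells if it were crosslinked through monocyte Fc receptors, but with the usual monovalent CD3 arm and silenced Fc, that should be minor.

Matrigel does more than support the organoids, because it also slows cell migration and antibody entry. Here the immune cells are already mixed through the gel at high density, and antibodies should permeate a small dome within hours, so I would expect a shared lag at most. The matrix also keeps the epithelium basal side out. That exposes basolateral EpCAM while leaving most CEA facing a sealed lumen, which reinforces the difference in abundance.

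The caspase substrate will also label dying blood cells and cells normally shed into the lumen. To confuse the ranking, these would have to rival widespread epithelial killing, which is unlikely if you measure within organoid outlines and subtract the starting signal. Use starting area for normalization, since collapsing organoids would inflate the late values.

You should see the earliest and strongest apoptosis with EpCAM×CD3, rising roughly within the first day, evident even at low doses, and possibly plateauing or falling as organoids disintegrate. CEA×CD3 should give a later, weaker and more dose-dependent rise, most evident at roughly 48 to 72 hours, as limited accessible CEA initiates damage that exposes more. The CD3-only control should stay near baseline, with perhaps a modest late drift.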